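In soil density fractionation with sodium iodide (NaI) or sodium polytungstate (SPT), washing the heavy fraction with water removes carbon along with the salt. In topsoils, expect three washes to cost about a tenth of total soil organic carbon, ranging from almost nothing to about a fifth. Routine rinsing therefore understates mineral-associated carbon. Because the loss depends on the soil, washing every sample alike still distorts comparisons between soils.

One possible explanation is that rinsing sodium-loaded soil disperses particles and dissolves organic matter as salinity falls and pH rises. Alternatively, shaking in water may remove soluble carbon and fine particles regardless of sodium.

For carbon budgets, leave the heavy fraction unwashed. This avoids the washing loss, though recovery still falls somewhat short of complete. Residue stays in the sample, so analyse the reagent powder for carbon and nitrogen, and ask the operator whether the analyser tolerates the salt. Draw off the liquid, then dry, weigh and homogenise the fraction with its salt. Acid fumigation is a workable way to remove carbonates; use a fume hood.

Calculate each carbon pool as concentration times fraction mass, divided by starting dry soil mass. Salt dilution cancels when both concentration and fraction mass include the salt. Compare the summed pools with bulk soil to get recovery. Use one liquid throughout, since at equal sonication energy NaI gives less intra-aggregate and more mineral-associated carbon than SPT.

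Skipping the washes does not fix a nitrogen budget. Some SPT contains nitrogen, which pushes unwashed recoveries above 100%, sometimes far above. Washing reduces that excess, but recovery near 100% can hide contamination offset by losses. If your SPT contains nitrogen, try a low-nitrogen grade first. A clean reagent is no guarantee: nitrogen-free NaI recovers only about half to four-fifths of soil nitrogen, washed or not, for unknown reasons. Check nitrogen recovery separately with either liquid.

The carbon loss holds for sandy loam to clay topsoils, sonicated and separated at 1.85 g/mL, with three 80 mL washes per 10 g of soil. With SPT it is negligible in some soils. It isn't established for subsoils, sodium-free liquids or light fractions. Whatever your material, compare carbon recovery from washed and unwashed replicates before adopting washing. With few replicates, even a loss of a tenth can miss statistical significance.

If the comparison rules out a loss large enough to matter, washing is acceptable for that soil and liquid. Otherwise, measure carbon unwashed, and wash a separate portion if another analysis needs the salt removed.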